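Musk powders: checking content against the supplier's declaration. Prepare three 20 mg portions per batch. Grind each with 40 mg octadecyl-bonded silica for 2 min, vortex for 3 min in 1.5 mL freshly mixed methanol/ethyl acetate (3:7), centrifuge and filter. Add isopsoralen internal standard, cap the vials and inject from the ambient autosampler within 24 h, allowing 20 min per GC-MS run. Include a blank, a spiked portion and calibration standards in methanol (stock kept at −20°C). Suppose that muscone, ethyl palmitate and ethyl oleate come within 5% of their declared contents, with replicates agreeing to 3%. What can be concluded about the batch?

Agreement with the declaration is meaningful provided that the extracts still represent the powder when they are injected. At 20 min per run, a day allows about 72 injections, so the last vials could wait considerably longer than the first.

Evaporation is one possible concern, since methanol and ethyl acetate are volatile. However, the vials are capped and already contain isopsoralen. Any solvent loss concentrates the analytes and internal standard together, leaving their ratios essentially unchanged, and the analytes themselves are far too involatile to escape appreciably from a closed vial at room temperature.

Degradation would have to remove several percent within a day to affect the comparison. Muscone is a stable saturated cyclic ketone. The ethyl esters could exchange with methanol, but this is very slow at room temperature without an acid, base or active enzyme, and the filtered organic extract offers little catalysis. Oxidation of the single double bond in ethyl oleate should also be negligible over this period. Agreement of the ketone and both esters with their declared values gives no hint of selective decay.

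Losses during extraction would escape correction because the internal standard is added afterwards. However, the ethyl acetate-rich solvent should readily elute these lipophilic compounds from the bonded silica, and the spiked portion checks recovery. A large loss would also need a coincidentally matching excess in the powder to produce these results.

Provided that the blank, spike and calibration are acceptable, the sampled batch can be reported as consistent with the supplier's declaration for muscone, ethyl palmitate and ethyl oleate, within 5% and with replicate agreement of 3%. The autosampler wait gives no reason to qualify that result. The conclusion covers these three contents and does not by itself establish natural origin.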